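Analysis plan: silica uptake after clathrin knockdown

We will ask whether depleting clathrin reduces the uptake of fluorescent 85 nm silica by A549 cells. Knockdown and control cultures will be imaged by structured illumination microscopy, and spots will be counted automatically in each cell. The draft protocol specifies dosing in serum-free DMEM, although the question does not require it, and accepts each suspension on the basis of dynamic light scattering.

Exposure will be amended to DMEM with 10% fetal bovine serum, and acceptance will rest on images of exposed cells. Without serum, silica that passes light scattering still forms micrometre-sized clumps on A549 cells. In STED imaging, these saturate the detector and merge signals beyond the reach of watershed segmentation. We anticipate similar trouble with structured illumination, subject to a check on our instrument. Serum gives discrete spots, and if it acts by coating particles with proteins that reduce sticking, it may also alter how many enter cells.

Before the main acquisition, knockdown and control cells will each receive a fresh dispersion of about 9 × 10¹⁰ particles/mL for five hours, with and without serum. All will be viewed at common low-power confocal settings. We will require separate, unsaturated spots there and in trial structured illumination images.

The endpoint will be objects per cell, as spots can contain multiple particles, and conclusions will apply to serum-containing medium. Once both groups pass the image check in serum, we will count and compare them in that medium.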